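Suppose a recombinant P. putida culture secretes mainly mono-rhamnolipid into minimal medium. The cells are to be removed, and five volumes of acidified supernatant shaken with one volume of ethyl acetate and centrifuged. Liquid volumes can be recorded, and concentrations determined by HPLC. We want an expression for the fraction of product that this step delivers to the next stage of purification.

Each mass is a concentration multiplied by a measured volume. Call the starting mass M, the mass left in the water W, and the mass in the clear solvent S. Only S goes forward, so recovery is R = S/M.

If those two liquids held everything, M would equal W + S, and R would equal 1 − W/M. However, an interphase forms between them, and the balance needs a term L for product found in neither liquid:

M = W + S + L

It follows that 1 − W/M = R + L/M. The water-based estimate is too high by exactly the missing fraction. Here W is near zero and L/M is roughly one third to three quarters, so apparently complete extraction means a real recovery of about a quarter to two thirds.

The algebra says nothing about what causes L. Assaying an acetonitrile extract of the interphase can show how much lies there.

Extract at pH 3, where the interphase is smallest although L remains a third of M or more. Retain that layer, measure S directly, and report S/M.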